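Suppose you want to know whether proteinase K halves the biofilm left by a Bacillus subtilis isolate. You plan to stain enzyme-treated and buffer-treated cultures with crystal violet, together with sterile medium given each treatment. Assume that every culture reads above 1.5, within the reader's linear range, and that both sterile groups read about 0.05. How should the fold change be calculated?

A blank stands for background contained in the sample's reading, so a valid one cannot clearly exceed that reading. With a thin biofilm, sterile medium plus protein sometimes stains more than the matching culture, and subtraction gives an impossible negative amount. Here, however, the two blanks agree and are at most about a thirtieth of any culture reading, far too little to create or conceal a twofold effect. Subtract as usual, and calculate the fold change from the group means as (treated − 0.05)/(buffer control − 0.05).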